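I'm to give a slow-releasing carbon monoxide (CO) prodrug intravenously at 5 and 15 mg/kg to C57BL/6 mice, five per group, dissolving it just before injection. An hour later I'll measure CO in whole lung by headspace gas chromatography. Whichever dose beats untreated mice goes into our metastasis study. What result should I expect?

Decay in storage is the obvious worry, but fresh solutions dispose of that. What bothers me more is reading an addition from a total that includes whatever was already there. When most of a total doesn't respond, a real change becomes a small fraction of it, easily lost in scatter. Trypanosomes fed carbon-13 acetate seem to make no fatty acids, although they do, probably because a large existing pool swamps the label.

My existing pool is the lung's own CO, around 8–9 pmol/mg, with a standard deviation of 1–2. It will probably hide a brief addition, so I expect overlapping groups, and could end up discarding a dose that works.

An effective dose needn't measurably raise tissue CO, so that can't be the entry test. I'll check tolerability in healthy mice, then run a three-week pilot in tumor-bearing ones, about six per group, pairing each dose with its CO-depleted product and imaging weekly. I'll advance the lowest tolerated dose that slows tumor growth by a worthwhile amount, with a 95% confidence interval that excludes no effect.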